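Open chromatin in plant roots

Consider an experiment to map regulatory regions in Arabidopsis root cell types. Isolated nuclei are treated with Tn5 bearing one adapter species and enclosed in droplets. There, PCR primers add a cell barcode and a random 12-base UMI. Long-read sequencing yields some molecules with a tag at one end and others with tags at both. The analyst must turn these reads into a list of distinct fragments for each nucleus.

In such a library, the same UMI at both ends is the normal outcome. Independent priming would produce a match just once in 4^L reads for UMIs of length L, but the ends are not independent. The adapters on a strand are complementary, and the likely explanation is that they form a temporary hairpin in which the untagged 3′ end extends over the 5′ tag. The insert is not duplicated. Rejecting these molecules can cost around half the data.

Begin by extracting both tags and reverse-complementing one. Use each cell barcode to resolve errors in the other, and hold out pairs that cannot be reconciled as possible chimeras.

Next, make a histogram of edit distances between paired UMIs. Copies form a peak at zero with a shoulder of sequencing errors. Ends tagged by different primers form a smaller, wide peak near 7–8. The shoulder matters because exact agreement between copies has probability about (1−e)^(2L), or 62% here at a per-base error rate e of 2%. Build a background by shuffling UMIs within each nucleus, and select a threshold in the valley that admits few shuffled pairs.

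Correct UMIs against each other only in reads that pass this threshold, but carry unmatched and single-barcode reads forward as well. Collapse duplicates by cell barcode and insertion coordinates. A fragment may be primed repeatedly, so examine how many UMIs its duplicates contain before using UMIs for counting.

Finally, verify that matches greatly outnumber those in the background, that the wide peak follows the background, and that matched reads have diverse UMIs and a single alignment. Reads containing an insert and then its reverse complement are true artifacts. A shortage of matches calls first for a check of tag extraction and orientation.

About four-fifths matching is a reasonable starting expectation, though it derives from mammalian cells on one platform. The effect should extend to plants because it depends on the adapters. Primer concentration, fragment length and cycling may alter the fraction, which should be measured for each library.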